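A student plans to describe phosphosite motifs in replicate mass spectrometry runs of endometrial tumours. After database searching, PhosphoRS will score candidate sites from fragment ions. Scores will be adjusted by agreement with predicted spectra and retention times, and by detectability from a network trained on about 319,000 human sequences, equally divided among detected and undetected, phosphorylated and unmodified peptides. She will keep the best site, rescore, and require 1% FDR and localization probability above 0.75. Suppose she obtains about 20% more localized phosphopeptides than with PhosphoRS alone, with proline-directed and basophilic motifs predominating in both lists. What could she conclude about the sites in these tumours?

Let's separate what the spectra tell us from what the network expects. Detected phosphopeptides in its training set carry real kinase motifs, so it could learn that a phosphate beside proline, or downstream of arginine, looks more detectable. Balancing the four training classes does not remove that possibility. When fragment ions barely distinguish two neighbouring sites, this preference could tip the choice, and the 1% FDR would not catch it, because the peptide sequence is still right.

How much could that change our picture? If the original identifications are mostly retained, we go from 100 peptides to 120, so the additions are one sixth of the final list. Suppose, for illustration, that 60 of the original 100 carry these motifs. If every addition did too, we would reach 67%, and if none did, we would fall to 50%. Those are extremes, since predicted spectra and retention times also contribute real evidence, and sites with clear diagnostic ions should rarely move. More decisively, the same motifs already predominate with PhosphoRS alone, which has no learned motif preference. The network cannot have created that pattern.

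We should also remember that digestion, enrichment and protein abundance shape both lists. That limits the description to the sites this workflow can observe, but these are major classes of cellular phosphorylation, and there is no reason to think they are artefacts here.

She can therefore conclude that proline-directed and basophilic sites predominate among the measurable phosphosites in these tumours, and that rescoring gives about 20% more localized phosphopeptides at her stated thresholds with the same broad picture. A small shift in motif proportions, or an important site found only after rescoring, would need a look at the site-determining ions. Claiming that the corresponding kinases are unusually active in the tumours would need a comparison tissue.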